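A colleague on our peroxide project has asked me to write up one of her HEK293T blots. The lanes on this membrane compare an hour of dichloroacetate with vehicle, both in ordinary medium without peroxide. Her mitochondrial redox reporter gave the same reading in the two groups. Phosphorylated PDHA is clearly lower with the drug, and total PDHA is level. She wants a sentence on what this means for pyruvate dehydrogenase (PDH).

The essential step is to divide phosphorylated by total PDHA in each lane, then express the drug's ratio relative to its matched vehicle. I will use unsaturated exposures and treat independent cultures as the replicates.

Can I read that ratio in the normal way? I would hesitate if these cells had received an oxidant. Then three cysteines on the DLAT subunit can become oxidized and pull activity down despite the loss of phosphate, while glutamine use pushes oxygen consumption up. Reports of that effect vary among labs, so anyone interpreting our peroxide samples should check it with a direct activity assay.

These particular cultures got no peroxide, however, and their mitochondrial redox reading did not move. Nothing here points to extra DLAT oxidation. Dichloroacetate inhibits the kinases that switch PDH off, which explains the weaker band, and I have no reason to add thiol labeling or mutants.

I will send her the plotted ratios with this sentence: "Dichloroacetate lowered inhibitory PDHA phosphorylation, consistent with activation of PDH."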